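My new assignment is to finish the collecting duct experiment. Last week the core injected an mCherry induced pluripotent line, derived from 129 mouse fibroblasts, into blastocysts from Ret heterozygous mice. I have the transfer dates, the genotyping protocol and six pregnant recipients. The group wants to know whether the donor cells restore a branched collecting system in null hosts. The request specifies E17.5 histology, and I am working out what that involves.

The date is the one choice I cannot undo, so I will settle it first. A late harvest misleads when the donor contribution needed for rescue also kills the embryo. Rat cells in a mouse host pose that problem: it takes roughly 30–40% in the tail to get kidneys, and those embryos are thought to last no longer than E14.5. With a rat line I would be planning an E13.5 dissection followed by filter culture.

This line came from a mouse, though, and it has gone into mice. I have no cross-species deadline to beat. Ret nulls ordinarily reach birth as well, so unrescued fetuses should still be there for comparison. E17.5 stands, and it will give me a well-developed collecting system to examine.

I will start by calculating each recipient's collection day from the transfer records. At dissection I will note live fetuses and resorptions, check for mCherry, and photograph each urinary tract. I will count and measure the kidneys, listing tiny rudiments separately because Ret nulls can make those unaided.

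Next I will sort mCherry-negative cells from a piece of each fetus and genotype them. That keeps the donor's normal Ret alleles from disguising a null host.

Then I will fix and section the kidneys and stain for mCherry with cytokeratin 8 and aquaporin 2. Ret loss vacates the ureteric bud lineage, so a real rescue should have donor-derived collecting ducts, while nephrons and stroma may be mixed. Non-null chimeras will show me normal architecture, and non-chimeric nulls, if I get any, will show the baseline defect.

Last, I will report how many live null chimeras have a branched, labelled collecting system out of all live null chimeras, with the raw counts. I can book the histology bench for the date requested.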